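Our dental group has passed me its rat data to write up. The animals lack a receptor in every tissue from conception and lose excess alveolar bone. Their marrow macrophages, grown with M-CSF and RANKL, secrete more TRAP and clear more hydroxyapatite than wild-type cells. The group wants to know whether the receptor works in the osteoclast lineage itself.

These cells differ in both genotype and upbringing. Life in a mutant rat could have primed or enriched the precursors enough to explain everything on the plates. That concern rests on one mouse kinase family, so I must test whether it applies here.

We have no floxed rat, so I will split wild-type macrophages from each donor between CRISPR disruption of the receptor and control editing, then confirm protein loss and viability. Only afterwards will I add RANKL, including a submaximal dose and wells with M-CSF alone. I will measure multinucleated TRAP-positive cells, secreted TRAP and cleared mineral, calculate edited minus control for each rat, and compare the confidence interval with the original knockout effect.

Reproducing that effect would support an intrinsic role. Clearly excluding it despite efficient editing would favour other cells, although I could miss an early progenitor role or one requiring signals absent from culture. Meanwhile, I can report only that mutant marrow yields more resorptive activity, with the site of action unresolved.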